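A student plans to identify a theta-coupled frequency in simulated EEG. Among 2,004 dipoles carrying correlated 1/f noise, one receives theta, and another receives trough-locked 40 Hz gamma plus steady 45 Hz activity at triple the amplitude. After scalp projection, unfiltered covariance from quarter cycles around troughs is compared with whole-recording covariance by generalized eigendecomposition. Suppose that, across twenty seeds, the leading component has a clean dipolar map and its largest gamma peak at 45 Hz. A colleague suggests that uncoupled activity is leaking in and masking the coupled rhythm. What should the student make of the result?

My first question is what this decomposition can separate. It weights electrodes, so it distinguishes sources by their scalp patterns. Could a strong, uncoupled rhythm leak in from elsewhere because the data are unfiltered? A steady source contributes about equally to both covariance matrices, so it would be suppressed in favor of the trough-locked one. The clean dipolar map also argues against a mixture.

Here, though, 40 and 45 Hz come from the same dipole and have identical scalp patterns. Any weights that recover one recover the other with equal gain. I would therefore expect 45 Hz to keep its threefold amplitude, roughly ninefold in power, even with perfect source isolation. Bandpassing before computing the covariances cannot give the weights any way to separate them.

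So I read this as successful recovery of the right source, whose strongest rhythm happens to be uncoupled. The mistake would be taking its power peak as the coupled frequency. The student should check the map against the known projection, then compare gamma amplitude at troughs and peaks. Since filters wide enough to retain the modulation also admit 45 Hz and its 5 Hz beat, I would first fit and subtract the steady sinusoid. The coupling should then center on 40 Hz.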